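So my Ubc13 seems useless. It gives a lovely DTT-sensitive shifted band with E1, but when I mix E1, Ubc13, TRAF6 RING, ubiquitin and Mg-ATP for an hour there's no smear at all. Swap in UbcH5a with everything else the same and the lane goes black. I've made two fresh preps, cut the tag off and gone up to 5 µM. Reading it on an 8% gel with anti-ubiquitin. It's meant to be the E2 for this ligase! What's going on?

Your Ubc13 is probably fine, but it's missing its partner. It builds chains as a heterodimer with Uev1A (UBE2V1) or Mms2 (UBE2V2), which positions the acceptor ubiquitin so that Lys63 can attack. Alone, it charges normally but makes almost no chains, while UbcH5a needs no partner.

Add Uev1A, the usual choice for TRAF6, at 1:1 with Ubc13. Mms2 also works well. Try 100 nM E1, 0.5 to 1 µM heterodimer, 1 µM TRAF6 and 50 µM ubiquitin in 50 mM Tris pH 7.5, 5 mM MgCl2, 2 mM ATP and 0.5 mM DTT. Incubate at 37 °C and sample at 0, 10, 30 and 60 minutes. Include reactions without Uev1A and without TRAF6. The heterodimer makes some short chains by itself, so look for stimulation by the ligase.

Switch to a 4 to 20% gradient or 15% gel too. The products are mostly unanchored chains, and the shortest run at or near the dye front on 8%. Blot for ubiquitin or use Coomassie, since TRAF6 itself may barely shift.

If you still get nothing, the lane without TRAF6 tells you where to look. If it lacks even diubiquitin, check that your ubiquitin is wild type, because K63R or K48-only ubiquitin would work with UbcH5a but fail here. If it is, try another batch of Uev1A or Mms2. If you get diubiquitin but TRAF6 adds nothing, check your construct boundaries. Productive Ubc13 binding needs the residues just before the RING and the first zinc finger, as well as RING dimerization. Human residues 50 to 211, covering the RING and three zinc fingers, are a good fallback. Express it with about 100 µM zinc and keep EDTA out of the buffers.

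Once you have chains, a parallel reaction with K63R ubiquitin should abolish them and confirm the linkage.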